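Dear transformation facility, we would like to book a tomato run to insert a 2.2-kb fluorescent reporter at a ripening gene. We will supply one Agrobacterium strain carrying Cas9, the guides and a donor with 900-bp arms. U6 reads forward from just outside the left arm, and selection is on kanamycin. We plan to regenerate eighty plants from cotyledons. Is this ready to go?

Not all of the design has been tested: the run rests on one placement of a part meant to boost efficiency. A booster that fails in one position may work in another, and a single construct gives no way to tell. If your U6 is ineffective where it stands, you could get eighty plants without a knock-in and wrongly decide that donor promoters are useless in tomato.

In Nicotiana benthamiana, a left-end U6 can bring no benefit, while one reading backward from the right end gives about fourfold, even with a 2-kb insert. That comes from one locus and has no established mechanism, so for tomato it is only grounds to check.

Before booking, please make the right-end reverse version and a promoterless control. Compare all three with the same nuclease and guides, in tissue where your target is expressed, using an intron-containing, in-frame reporter. Three independent transient experiments should show whether either end beats the control. Send us the strongest donor, and hold off on other promoter classes until both ends are tested.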